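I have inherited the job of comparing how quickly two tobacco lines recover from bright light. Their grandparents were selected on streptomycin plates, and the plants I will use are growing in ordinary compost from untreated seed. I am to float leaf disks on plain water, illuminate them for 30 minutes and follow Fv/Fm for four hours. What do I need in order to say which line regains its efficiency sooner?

The mention of streptomycin makes me pause. When detached tobacco leaves are treated with it, they clear zeaxanthin more slowly after light stress, so a recovery difference cannot simply be assigned to blocked photosystem II repair. That requires the drug to be in the leaf, though. Here it was used two generations ago, and my disks will meet only water. Whatever its mechanism, it cannot act in this assay. I will run the ordinary fluorescence time course, darkening replicate disks for five minutes before each reading, and compare the two lines' Fv/Fm recovery curves.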